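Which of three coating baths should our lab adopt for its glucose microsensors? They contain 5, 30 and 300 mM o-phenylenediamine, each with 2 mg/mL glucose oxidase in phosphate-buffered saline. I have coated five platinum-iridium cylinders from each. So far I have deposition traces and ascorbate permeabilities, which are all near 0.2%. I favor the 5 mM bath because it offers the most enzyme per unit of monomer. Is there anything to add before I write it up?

Measure glucose on all fifteen electrodes before choosing. I expect the 300 mM bath to win, possibly by well over tenfold in sensitivity. The proportion of enzyme in a bath is a poor guide to how much ends up active in the film, and concentrated monomer can trap much more. Your matching permeabilities show only that all three films closed up. The deposition traces will not settle the choice either.

1. Add glucose until the response approaches a plateau, and fit current density to Jmax/(1 + KM/[glucose]). Compare Jmax as an indicator of active enzyme and Jmax/KM as sensitivity.
2. Normalize each glucose slope to the same electrode's peroxide slope, so that poor detection is not mistaken for poor loading. Look for roughly 2%.
3. Adopt the bath with the smallest ascorbate-to-glucose current ratio at your working concentrations.

Let these measurements overrule my prediction, since published results conflict and the trend may reverse in formats such as flow injection. If 300 mM wins, try 1 mg/mL enzyme next as your economy.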